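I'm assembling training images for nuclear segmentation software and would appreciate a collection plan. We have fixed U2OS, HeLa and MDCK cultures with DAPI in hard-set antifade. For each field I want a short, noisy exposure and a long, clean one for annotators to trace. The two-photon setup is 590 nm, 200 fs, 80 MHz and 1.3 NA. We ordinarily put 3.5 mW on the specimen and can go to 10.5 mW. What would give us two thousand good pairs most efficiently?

The clean exposures will dominate your time, so the largest saving available is likely to come from taking them at higher power. Don't reject that because some dyes bleach with the cube of power. That reasoning forecasts a 27-fold rise, whereas your kind of preparation fades 3–9 times faster when power triples between 2.5 and 10.5 mW. Plan for a factor of nine.

The shorter exposure offsets some or all of that. Signal climbs as about power to the 1.7 up to roughly 7 mW, then progressively more slowly, chiefly because of reversible saturation. It isn't established which of your settings uses less dye per photon, so run this pilot before committing good slides.

1. Pick six fields that have never been scanned, on a coverslip you can spare.
2. Lock the gain at a level where 10.5 mW clips no pixels.
3. Capture a fast frame of all six at 3.5 mW. Each nucleus's brightness above background in this frame is its reference, R.
4. Record a time series in three fields at 3.5 mW and in three at 10.5 mW, long enough for clear fading in each.
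5. Measure each nucleus's background-subtracted counts, S, in every frame.
6. Calculate y as S divided by the first S of the series, and x as the sum of S so far divided by R. Dividing by R stops naturally bright nuclei from appearing to resist fading.
7. Plot y against x and compare the powers at the same x. Comparing at the same frame number would penalise 10.5 mW for collecting more photons.
8. Look for altered outlines or chromatin, which annotators would otherwise trace into your labels.

For the dataset, take each noisy frame first. Follow it with a clean exposure at 10.5 mW if that curve was level with or above the other and the nuclei were unchanged. If it was below or caused damage, collect the clean exposures at 3.5 mW.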